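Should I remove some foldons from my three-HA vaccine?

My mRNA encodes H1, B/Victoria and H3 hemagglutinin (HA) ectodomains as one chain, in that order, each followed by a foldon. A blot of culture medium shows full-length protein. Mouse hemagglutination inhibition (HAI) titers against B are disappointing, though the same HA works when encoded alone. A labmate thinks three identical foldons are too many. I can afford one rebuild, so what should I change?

Spend your rebuild on the order. Put B HA immediately behind the signal peptide, followed by H3 and H1. Chains carrying three foldons can be immunogenic, so repetition is a poor reason to delete them. They simply do not make every position equally good for B HA.

The leading suspect is the H1 sitting upstream. B/Victoria HA can lose potency behind another antigen even when foldons flank it, and lengthening the linkers is unlikely to solve that. Your blot shows that the chain is secreted, but it cannot tell you whether the B portion is properly folded. Influenza A HAs tolerate downstream positions better. Any antigen you add later should go at the C-terminus.

Test the reordered construct against your current one, ideally with separately encoded HAs as a benchmark. Assay every strain, since effects can reach beyond the junctions you changed. Express each comparison as 2^d with a confidence interval, where d is the rebuild's mean log2 titer minus the comparator's.

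This advice comes from limited mouse work and predicts no particular fold gain. If B stays weak, supply it on a second mRNA.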